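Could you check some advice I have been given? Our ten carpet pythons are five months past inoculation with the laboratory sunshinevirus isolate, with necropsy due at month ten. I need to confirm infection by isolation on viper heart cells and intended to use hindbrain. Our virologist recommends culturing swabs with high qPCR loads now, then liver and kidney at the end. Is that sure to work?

Yes, high-load swabs yield virus at this stage, and liver and kidney often do at ten months, although you may not get an isolate from every python. Your original plan would leave infected snakes looking negative. Months into infection, the brain is the most reliably damaged organ, but routine culture recovers nothing from it.

Begin this week, since swab isolation is established only for about the first eight months. Swab each mouth and cloaca weekly into 3 mL of sterile phosphate-buffered saline and run qPCR. Pick each animal's high-load samples, put the fluid through a 0.45 µm filter to limit contamination, and culture it. That procedure works, though nobody has tested how much the selection or filtering adds. The repeated handling is worthwhile because a snake can give a swab isolate and later give none from its tissues.

At month ten, culture liver and kidney, together or individually, and save the hindbrain for sections and qPCR. Do not reclassify any python as uninfected on a negative culture. Book the first round of swabs now.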